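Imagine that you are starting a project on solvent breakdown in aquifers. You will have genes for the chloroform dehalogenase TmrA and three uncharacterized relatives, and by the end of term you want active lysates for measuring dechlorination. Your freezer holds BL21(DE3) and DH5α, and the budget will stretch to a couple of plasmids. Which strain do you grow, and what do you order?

Start with DH5α, and order pTrcHisA for your genes and pRSFDuet-BtuCEDFB to go alongside it. I know you've been taught that DH5α is for cloning and BL21(DE3) is for protein. With TmrA, that habit costs you most of your activity. Give the two strains the same plasmids, with the gene under trc, and DH5α lysate makes roughly five times the product. Even relying on its own B12 transport, DH5α comes out ahead.

Now, that second plasmid carries B12 uptake genes behind T7 promoters. Somebody will object that DH5α has no T7 polymerase, and that's correct. Nevertheless, with the plasmid present, TmrA holds about twice the cobalt and is about twice as active. So put it in, feed the cells hydroxocobalamin, induce them cold under nitrogen with iron and cysteine, and keep air away from the lysate.

What about the three relatives? We can't assume they share TmrA's preference. Give each a small trial in both hosts, with and without the helper. Lyse the same mass of cells, measure product early and again overnight, and run TmrA beside them. Then grow each enzyme's big batch in whatever served it best.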